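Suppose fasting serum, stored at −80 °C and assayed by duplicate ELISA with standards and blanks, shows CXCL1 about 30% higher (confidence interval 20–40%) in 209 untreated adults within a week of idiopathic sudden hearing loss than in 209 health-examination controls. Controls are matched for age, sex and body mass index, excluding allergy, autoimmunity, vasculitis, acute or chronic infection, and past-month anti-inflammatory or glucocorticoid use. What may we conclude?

I first wonder whether inflammatory conditions in the controls could distort the baseline. The exclusions remove the main candidates, and circulating chemokines turn over within hours, so a long-resolved illness should leave little trace. Even if one control in twenty had hidden inflammation that doubled CXCL1, the control mean would rise only about 5%, and that would shrink the observed difference.

The reverse would matter more if patients were screened less strictly. But to produce a 30% excess that way, roughly three patients in ten would need an unrelated condition that doubled their level. That seems unlikely in a group diagnosed as idiopathic.

I also think about handling, since platelets and leukocytes can release CXCL1 while blood clots. Random variation in clotting time mostly adds scatter, which the interval already reflects. Explaining the result would take a consistent difference between groups of some 20 to 30%, and nothing described suggests one. Both groups supply fasting serum stored at −80 °C, and sampling before treatment removes steroid effects.

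I would conclude that serum CXCL1 is on average about 30% higher, plausibly 20 to 40%, in untreated adults in the first week of idiopathic sudden hearing loss than in matched healthy controls. That is a credible association, consistent with inflammatory involvement. It doesn't tell me whether the rise precedes or follows the hearing loss, whether it comes from the cochlea, or whether it could diagnose an individual.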